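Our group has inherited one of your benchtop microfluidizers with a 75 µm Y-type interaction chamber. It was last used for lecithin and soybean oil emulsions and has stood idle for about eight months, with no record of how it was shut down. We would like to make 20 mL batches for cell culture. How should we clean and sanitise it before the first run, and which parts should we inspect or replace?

Assume there is oxidised oil and microbial growth inside, and clean before sanitising. With the unit isolated and depressurised, remove the chamber, noting its flow direction, and wash the reservoir. Replace the plunger seal and wetted O-rings, and inspect the plunger for scoring, the inlet check valve for sticking, and the high-pressure fittings for damage.

With the chamber still out, flush at low pressure with warm water, then 1% low-foaming alkaline detergent at 40 to 50 °C, so loosened residue cannot block it. Refit the chamber, recirculate fresh detergent for 20 minutes, including any cooling coil, and rinse until foam-free and neutral. Run water at working pressure and compare the flow with your model's manual. Low flow suggests a blockage, so backflush or sonicate the chamber as the manual describes, replacing it only if that fails. Erratic pressure usually means trapped air or a sticking check valve.

To sanitise, circulate 70% ethanol or isopropanol at low pressure with good ventilation, hold for 20 minutes, then flush thoroughly with sterile, endotoxin-free water. Alcohol won't remove endotoxin or spores, so test a blank run for endotoxin and on your cells. Filter finished emulsions at 0.22 µm if droplet size allows.

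Measure the hold-up volume first, as it can take a substantial share of 20 mL. After each use, clean immediately and store in 70% alcohol.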